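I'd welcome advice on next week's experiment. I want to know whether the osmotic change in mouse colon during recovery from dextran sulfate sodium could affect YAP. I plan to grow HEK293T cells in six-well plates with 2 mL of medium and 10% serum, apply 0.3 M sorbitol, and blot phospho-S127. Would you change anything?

Change the sorbitol to 0.1 M. Colon contents gain roughly 100 mOsm/kg early in regeneration, equivalent to about 100 mM, so your plan triples the disturbance. You can't assume that this simply amplifies the same signal. Twenty minutes at 0.1 M reduces YAP phosphorylation through OXSR1 in HeLa cells, and the mild dose boosts target gene expression in HEK293T cells. At 0.4 M, HEK293T cells gain inhibitory phosphorylation.

Make 1 M sorbitol in your complete medium, and mix 0.2 mL with 1.8 mL of medium per well. Not every lab sees the same direction, so include 0, 0.2 and 0.4 M wells, all seeded alike and kept in the same serum. Lyse at 20 minutes and normalize phospho-S127 to total YAP. Measure CTGF and CYR61 in parallel wells before describing YAP as on or off.

In the animal, YAP induction needs OXSR1, but osmolality remains unproven as the trigger. Present your experiment as the cells' response to a colon-sized osmotic rise, with 0.1 M against untreated as the main comparison.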